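Dear student,

It is easy to read "displaced by competitor" as "bound to the receptor". Yet when a labelled antibody fragment carries a cell-penetrating peptide, unlabelled fragment can reduce its binding even to nominally receptor-negative cells, possibly by competing for nonspecific contacts. The receptor then gets too much credit. Any blocker can alter the background it was supposed to leave alone.

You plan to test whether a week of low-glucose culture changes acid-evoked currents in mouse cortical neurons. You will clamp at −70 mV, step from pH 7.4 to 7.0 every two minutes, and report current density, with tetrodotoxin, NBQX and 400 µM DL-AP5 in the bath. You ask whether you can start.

Your plan also trusts a blocker to leave the remainder unchanged. AP5 is your competitor, and the current through acid-sensing ASIC1a channels is that remainder. In the binding assay it shrinks, whereas yours grows, so you would report drug-enhanced densities as native ones. Fortunately, you can remove the cause instead of correcting for it.

L-AP5 directly potentiates ASIC1a near pH 7.0, just as glutamate and NMDA do, while D-AP5 does not. Start once you have 50 µM pure D-AP5 and 10 µM NBQX in all solutions, with pH set within 0.02 units after adding them. Should you later test survival under oxygen-glucose deprivation, even clean blockers can elevate glutamate and worsen ASIC-dependent death, so include ASIC1a knockout or 100 ng/mL psalmotoxin-1 controls before interpreting any failure to protect.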